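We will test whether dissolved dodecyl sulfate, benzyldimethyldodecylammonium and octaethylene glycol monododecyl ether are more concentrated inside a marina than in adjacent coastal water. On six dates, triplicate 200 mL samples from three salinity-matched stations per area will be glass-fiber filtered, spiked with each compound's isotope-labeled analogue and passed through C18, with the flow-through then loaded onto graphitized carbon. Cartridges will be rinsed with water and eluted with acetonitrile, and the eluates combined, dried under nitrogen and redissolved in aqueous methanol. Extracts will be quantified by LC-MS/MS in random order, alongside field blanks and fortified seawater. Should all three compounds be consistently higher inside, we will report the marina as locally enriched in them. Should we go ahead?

Let's start with how much material reaches the cartridges. At roughly 0.01 to 10 µg/L, a 200 mL sample holds 2 ng to 2 µg of each surfactant, along with perhaps half a milligram of dissolved organic carbon. A typical cartridge can retain several milligrams, so overloading is unlikely. These concentrations are also thousands of times below those needed for micelles. The roughly 7 g of salt mostly passes through, and the water rinse should remove the remainder while the dodecyl chains stay bound.

Elution deserves a closer look. The quaternary ammonium can cling to residual silanols on C18, and graphitized carbon can hold ionic surfactants tightly, so plain acetonitrile may recover them incompletely. However, each compound has its own labeled analogue added before extraction. If we recover only a fifth of the analyte, we recover about a fifth of the label, and the ratio survives. The same correction covers drying losses and stronger ion suppression in marina extracts. Concentrating a few hundredfold gives us some sensitivity to spare, and the fortified seawater will show if recovery is too low to use.

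Filtration comes before the spike, so losses there are uncorrected. Glass can adsorb the cation, but we have roughly half-molar sodium competing with nanomolar surfactant for charged sites, and matched salinity makes that competition similar in both areas. Residual sorption could lower the absolute values or distort the size of a difference, but it is unlikely to create a consistent marina excess in all three compounds. Surfactant removed on particles lies outside the dissolved fraction we want. Detergent contamination could rival these small amounts, but field blanks would reveal it, and random run order keeps carryover from tracking location.

We should go ahead as planned. I am fairly confident that consistently higher concentrations, clearly above the blanks, would support local enrichment, a claim that does not require identifying the source.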